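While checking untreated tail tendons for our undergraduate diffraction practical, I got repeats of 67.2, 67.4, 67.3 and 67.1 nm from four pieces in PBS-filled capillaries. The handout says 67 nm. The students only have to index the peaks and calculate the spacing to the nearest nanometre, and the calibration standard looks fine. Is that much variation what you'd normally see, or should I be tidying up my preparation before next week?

That much variation is normal, and your preparation is fine. Your four pieces average 67.25 nm and span less than 0.5%, which small differences in tension, capillary position and peak fitting readily explain. All four round to 67 nm, so the handout can stay as it is.

Prepare next week's samples the same way, keeping the tendons covered in PBS and the capillaries sealed, since drying pulls the repeat down towards 64 to 65 nm. Make up a spare or two in case of breakages.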